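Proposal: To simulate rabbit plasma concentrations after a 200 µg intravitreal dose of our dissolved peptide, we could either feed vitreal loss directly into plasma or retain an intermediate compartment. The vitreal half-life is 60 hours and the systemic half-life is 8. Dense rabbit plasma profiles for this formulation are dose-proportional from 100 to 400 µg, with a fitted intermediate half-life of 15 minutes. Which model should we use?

Review: Dropping a step between source and destination is risky when material spends appreciable time there. After injection into the eye, such a step probably explains why some plasma peaks come much later and lower than predicted. Because this varies among drugs and laboratories, it should be checked against post-injection plasma data.

Your profiles already supply that check, in the same species and formulation and at doses bracketing this one. A substantial distortion needs slow transit, whereas yours is 240 times faster than vitreal elimination. Use direct transfer, with the measured vitreal and systemic parameters fixed and 200 µg initially in the vitreous.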